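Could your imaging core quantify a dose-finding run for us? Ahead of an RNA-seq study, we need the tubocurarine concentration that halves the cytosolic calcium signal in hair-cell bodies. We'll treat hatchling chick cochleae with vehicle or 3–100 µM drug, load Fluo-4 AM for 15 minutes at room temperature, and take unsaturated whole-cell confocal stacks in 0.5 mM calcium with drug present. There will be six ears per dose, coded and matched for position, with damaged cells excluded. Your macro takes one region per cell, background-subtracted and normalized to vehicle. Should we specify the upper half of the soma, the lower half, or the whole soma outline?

Tubocurarine blocks the transduction channels in the bundle, so the upper soma is tempting as the region nearest the calcium entry you are suppressing. The whole outline is tempting too, since it collects the most light and seems to match the phrase "cell body". Both choices assume, however, that the fluorescence inside the region comes from cytosol.

Fluo-4 AM can enter organelles and be cleaved there, and hair cells have a dense concentration of mitochondria and other membranous compartments between the cuticular plate and the nucleus. Dye trapped there would report organelle calcium and could stay bright while cytosolic calcium falls. A short loading at room temperature reduces this risk without eliminating it. Subtracting background outside the cell won't remove that signal, and neither will normalizing to vehicle. If, for illustration, 40% of the vehicle signal were unresponsive, halving the cytosolic part would lower the total by only 30%. You would then choose too high a dose for the RNA-seq, or never reach half at all. The upper half is most exposed to this error and to light spilling from the bundle, and the whole outline includes the same material.

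The lower half has its own drawbacks, but they look smaller. It contains much of the nucleus, yet nuclear pores let calcium equilibrate with the cytosol, so that signal should follow a sustained change. It is farther from the channels, but you are measuring a steady level with drug present, so missing a fast local transient doesn't matter. It also has some mitochondria and synaptic calcium entry, though the latter is a real part of the cytosolic signal. Depth attenuation should be similar across position-matched ears, and your unsaturated stacks and exclusion of damaged cells deal with clipping and abnormally bright dying cells.

Specify the lower half of the soma, drawn by the same anatomical rule at every dose, and use the concentration that halves the Fluo-4 signal in that region.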